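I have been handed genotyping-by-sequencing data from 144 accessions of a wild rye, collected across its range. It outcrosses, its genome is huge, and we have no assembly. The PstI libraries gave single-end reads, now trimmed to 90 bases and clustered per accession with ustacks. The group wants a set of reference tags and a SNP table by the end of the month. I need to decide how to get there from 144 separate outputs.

These reads come from the same restriction sites in plant after plant, so each ustacks consensus is one plant's version of a locus. My job is to match those versions. I would normally use cstacks, but it can drop most shared tags without warning, particularly well-covered ones.

Instead, I'll name every consensus uniquely with its accession, pool them in a FASTQ with constant high qualities, and rerun ustacks with `-m 1 -M 2 -N 4`. Depth one is right because each record already stands for a locus. I'll keep clusters containing at least 72 different accessions.

An outcrosser will probably still have alleles listed separately. They would divide the reads, disguising a heterozygote as two homozygous loci. So I'll run all-against-all blastn and retain one tag per group at 98% identity or above. Only then will I map with Bowtie 2 and call with GATK, requiring about eight reads per genotype.

This approach rests on limited plant data and older software, so I'll also run cstacks and check that I recover nearly all its shared tags.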